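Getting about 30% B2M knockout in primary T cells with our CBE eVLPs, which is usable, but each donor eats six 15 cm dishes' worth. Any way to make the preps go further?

I would start by improving contact between particles and cells, since much of a dose never reaches T cells in suspension. Coat non-tissue-culture-treated plates with RetroNectin at about 20 µg/ml, spin the particles on at 2,000 g for two hours at 32°C, then add cells at around a million per ml in the smallest practical volume. Vectofusin-1 at about 10 µg/ml is a soluble alternative, though its benefit depends on the envelope.

Dose 24 to 48 hours after CD3/CD28 activation, when the LDL receptor that VSV-G uses has come up. If your assay allows it, edit fewer cells and expand afterwards with IL-7 and IL-15. Starting with a quarter as many costs only two extra doublings and may be your easiest saving.

If you use VSV-G alone, the production change I would try first is adding BaEVRless, which enters T cells well through different receptors. Start by splitting your envelope DNA equally between the two. It fuses producer cells, so watch for syncytia and harvest before the monolayer lifts. Newer eVLP scaffolds with optimized capsids are also worth trying, and so is comparing two or three B2M guides, including one against the exon 1 splice donor.

If your Gag-CBE fusion still has native MLV Gag codons, try human codon optimization of that segment, leaving the Gag-Pol helper alone. Gag and editor are translated as one protein, so those codons can limit how much editor gets packaged. The gain in T cells is uncertain, so compare Cas9 per p30 and editing at matched doses before switching.

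For yield, collect at both 48 and 72 hours if the producers hold up, filter through 0.45 µm PES, and freeze single-use aliquots. Measure total Cas9 before and after concentration to see whether you are losing much there.

On the next donor, run four twofold dilutions in a 96-well plate, comparing your current method with RetroNectin, and read B2M and viability five to seven days later. Choose by edited cells recovered per dish. If half the dose still gives nearly 30%, you are already on a plateau and can cut back immediately.

If you still need several dishes and are not tied to VLPs, electroporating CBE mRNA with a synthetic guide often exceeds 80% knockout.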